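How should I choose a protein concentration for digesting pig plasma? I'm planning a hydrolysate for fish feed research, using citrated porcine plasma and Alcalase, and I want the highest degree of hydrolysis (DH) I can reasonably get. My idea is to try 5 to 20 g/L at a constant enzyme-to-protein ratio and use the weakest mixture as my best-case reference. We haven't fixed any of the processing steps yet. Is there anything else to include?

Include a dialysed comparison before calling anything your best case. In citrated bovine plasma digested with Alcalase (1:25, pH 9, 60 °C, two hours), untreated material yields roughly a third less measured DH than dialysed material, even at 5 g/L. That is established for cattle, so check whether your pig plasma does the same.

Split one batch. Dialyse half in the cold against distilled water, using 14 kDa cellulose and changing the water until it is under 1 µS/cm. Store the other half beside it. Remeasure protein in both and set dilutions and enzyme doses accordingly, then digest each in triplicate at 5 and 20 g/L.

Get DH from a free amino group assay to avoid titration artefacts. Give each preparation its own no-enzyme blank and subtract it, because dialysis strips out free amino acids.

A higher DH after dialysis shows that the treatment helps, without revealing why. If you see that gain, make dialysis part of your preparation. If both halves digest well and thorough dialysis adds nothing, stay with plain dilution.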